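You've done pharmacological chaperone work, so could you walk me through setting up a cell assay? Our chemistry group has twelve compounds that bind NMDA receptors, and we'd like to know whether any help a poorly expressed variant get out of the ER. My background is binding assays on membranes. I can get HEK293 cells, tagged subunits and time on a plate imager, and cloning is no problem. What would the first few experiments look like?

I'd start with a surface-to-total immunofluorescence assay, using an extracellular GFP or HA tag on the variant subunit.

- First, establish the window. Seed about 15,000 cells per well in poly-D-lysine-coated 96-well plates and transfect 100 ng DNA, with GluN1 and GluN2 at 1:1. Compare wild type, variant and the tagged subunit alone (GluN1-1a or GluN2), which should stay in the ER. At 48 hours, label live on ice with anti-tag antibody, fix, and add secondary. Measure total using GFP or a second colour after permeabilisation.

- Next, screen all twelve at 0.1, 1 and 10 µM for the final 24 hours, in triplicate, with DMSO matched at 0.1%. Rescue often needs concentrations well above binding Kd, since compounds must reach the ER. Try 30°C incubation as a possible positive control, and record cell counts.

- Then run full concentration curves on hits across three transfections. Brefeldin A should prevent a gain that depends on ER export, though you'll need a shorter treatment of around six hours. Confirm function by calcium imaging or patching after thorough washout.

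Functional NMDA receptors kill HEK cells, but the usual protective antagonists can themselves act as chaperones. Start with glutamine-free medium and elevated magnesium, and if you need APV, test its effect alone and keep it constant across wells.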